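This method is for testing whether mutations that repeatedly arise in one gene during selection cause the adaptation. When some look like nulls, the usual shortcut is to delete the gene, but this can give the opposite phenotype and lead you to reject the right candidate. In haploid S288c budding yeast on high-NaCl plates, evolved start-loss and missense alleles of PMR1 confer resistance, whereas the deletion makes cells more sensitive than wild type. Related assays miss the reversal: both the deletion and the evolved alleles confer lithium resistance and raise expression of a sodium exporter reporter.

The cause is unknown. The evolved alleles may retain some protein or regulatory sequence that the deletion lacks. Alternatively, they may be true nulls, with the deletion also disturbing a neighbouring gene. Rebuilding the exact alleles tests causality in either case.

Choose several evolved alleles, including a missense change and an apparent null, and introduce each at the native locus of the unevolved ancestor. If you need a marker, give the wild-type control the same insertion. Spot tenfold serial dilutions of the ancestor, reconstructions, evolved clones and deletion side by side on unstressed medium and the exact selecting medium, such as YPD and YPD with 1.2 M NaCl. Do not substitute a related stress or a reporter. An allele is sufficient if its reconstruction matches the evolved clone, whatever the deletion does.

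If a reconstruction falls short, or you want independent evidence, one way to find the contributing mutations is to backcross the evolved clone to an unevolved strain. Mostly 2:2 segregation in tetrads indicates one locus. Sequence separate pools of at least 18 resistant and 18 sensitive spore clones, mixed in equal cell amounts. A single causal variant, and anything tightly linked, should approach 100% and 0% of reads respectively, while unlinked passengers stay near half.

The reversal is established for PMR1 in this background on NaCl plates. With other genes, organisms or growth formats, use the selecting condition anyway, and before investing in either a full allele panel or deletion-based experiments, compare one rebuilt apparent null with the deletion, ancestor and evolved clone. If both the reconstruction and the deletion match the evolved clone, the deletion can stand in. A deletion is also the right tool when complete loss is itself the question. Otherwise, base the causal test on the exact evolved alleles and keep the deletion as a comparator.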